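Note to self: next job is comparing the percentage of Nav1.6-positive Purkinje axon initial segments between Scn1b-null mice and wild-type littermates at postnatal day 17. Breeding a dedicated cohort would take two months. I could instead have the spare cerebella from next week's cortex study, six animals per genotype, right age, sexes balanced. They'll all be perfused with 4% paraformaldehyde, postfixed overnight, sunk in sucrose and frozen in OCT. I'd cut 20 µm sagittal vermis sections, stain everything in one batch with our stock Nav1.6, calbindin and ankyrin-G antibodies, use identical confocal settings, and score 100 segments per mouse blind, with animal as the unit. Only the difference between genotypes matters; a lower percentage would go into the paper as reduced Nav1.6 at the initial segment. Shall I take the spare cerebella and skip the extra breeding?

The spare animals have the right age and sex balance, and six per genotype, scored blind with animal as the unit, is a reasonable design. Calbindin and ankyrin-G let us find segments independently of Nav1.6, so we are not selecting on the outcome. None of that argues for more breeding.

What we inherit, though, is a fixation chosen for another study. Sodium channel staining at the initial segment is often sensitive to aldehyde fixation, and overnight postfixation risks masking the epitope. Can we say that this cancels because both genotypes are treated alike? Not when we score positive or negative. If masking brings the signal near our detection limit, a small difference in accessibility could become a large difference in percentage, or weak staining in both groups could hide a real loss. Removing β1, a channel partner, might itself alter accessibility. One staining batch and identical confocal settings would preserve that error, and good ankyrin-G staining would not prove that the Nav1.6 epitope survived.

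So we need to know whether a negative segment would still be negative with gentler fixation. A bright wild-type sample would help, but would not answer that for the nulls. Fortunately, the tissue has not been collected, and the cortex study should not need the cerebellum to stay attached. We can make the comparison within each animal.

Let's take the spare cerebella, but split each at the midline straight after perfusion, moving one half directly to sucrose and postfixing the other overnight. We then stain both together, designating the half without postfixation as our primary measurement. A deficit found only after overnight fixation would point to an artifact. Since perfusion alone could cause some masking, we should also require clear Nav1.6 in nearly all wild-type segments in the lighter preparation before interpreting the nulls, and breed only if that fails. We can be fairly confident that this will save the two months.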